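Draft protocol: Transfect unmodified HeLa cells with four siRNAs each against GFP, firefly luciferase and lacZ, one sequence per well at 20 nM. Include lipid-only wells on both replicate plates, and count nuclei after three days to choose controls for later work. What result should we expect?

Comments: Lipid toxicity needn't confuse the comparison, since lipid-only wells provide the baseline.

Four separate reagents per target resembles a layout that can waste wells. In gene ranking, duplicate pools can match averaged singles and free wells for new sequences, though reports conflict and that needs checking locally. Mixing probably works by diluting individual side effects while preserving the action that all four share.

These cells contain none of the three targets, so there is no shared knockdown to preserve. The differences between sequences are the whole measurement. Expect some to sit near baseline, while others may reproducibly shift the count. Proceed as drafted.

1. Keep each sequence in its own well at 20 nM.
2. Compare its counts with the lipid-only wells on each plate.
3. Choose the sequences closest to baseline in both replicates.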